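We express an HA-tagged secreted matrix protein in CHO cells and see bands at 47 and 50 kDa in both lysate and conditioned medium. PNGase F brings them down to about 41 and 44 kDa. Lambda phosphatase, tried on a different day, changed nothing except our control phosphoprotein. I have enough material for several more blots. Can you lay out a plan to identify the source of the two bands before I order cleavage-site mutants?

Hold the order until you have tried phosphatase on the deglycosylated protein. Separate digests can both leave a gap that closes when the enzymes are combined. Glycans may obscure the shift, or glycans or folding may block access to the phosphate. A responsive control rules out neither.

1. Collect lysate and medium with protease inhibitors. Leave out phosphatase inhibitors, and avoid EDTA, which binds the manganese that lambda phosphatase needs.
2. Heat each sample in 0.5% SDS and 40 mM DTT for 10 minutes at 95 °C. Cool it, dilute it twofold into digestion buffer, and include NP-40 at a final 1%.
3. Split each into four tubes, labeled mock, phosphatase, PNGase F and both.
4. Add PNGase F to the last two, and incubate all four for an hour at 37 °C.
5. Bring every tube into phosphatase buffer with 1 mM manganese chloride. Add phosphatase to the second and fourth, and incubate all for 30 to 60 minutes at 30 °C. Verify that your control shifts in this mixture.
6. Run the samples side by side on a gel that resolves 41 from 44 kDa.

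The deciding comparison is PNGase F alone against both enzymes. Follow the gap, judging lysate and medium separately. Closure with PNGase F alone would implicate N-glycans, whereas closure that requires phosphatase probably reflects phosphorylation. If the gap survives complete double digestion, cleavage, O-glycosylation and alternative initiation become stronger candidates, although resistant phosphate is still possible.

Should the bands merge, check that the product holds roughly their combined signal, since degradation of one form can look similar. Repeat with inhibited phosphatase, which should preserve the pair. Then confirm by mass spectrometry, site mutants or a Phos-tag gel of deglycosylated material.

Support for this behavior is narrow and comes from tagged, overexpressed protein, so either outcome is plausible. These blots also cannot detect phosphate that leaves mobility unchanged.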